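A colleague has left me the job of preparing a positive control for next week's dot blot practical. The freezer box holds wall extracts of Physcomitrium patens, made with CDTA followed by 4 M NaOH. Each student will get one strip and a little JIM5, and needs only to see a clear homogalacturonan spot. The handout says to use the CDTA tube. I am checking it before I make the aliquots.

Would the NaOH tube serve better? It would for a spikemoss, whose pectin epitopes come out mainly in alkali and whose homogalacturonan remains detectable there with JIM5. But Physcomitrium is a true moss, whereas spikemosses are vascular plants. In this model moss, CDTA releases pectin more readily, so the reason for switching does not apply.

I will follow the handout. I will spot a dilution series of the CDTA extract, probe it with JIM5 beside a control lacking primary antibody, and aliquot a dilution that gives a clear, unsaturated spot.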